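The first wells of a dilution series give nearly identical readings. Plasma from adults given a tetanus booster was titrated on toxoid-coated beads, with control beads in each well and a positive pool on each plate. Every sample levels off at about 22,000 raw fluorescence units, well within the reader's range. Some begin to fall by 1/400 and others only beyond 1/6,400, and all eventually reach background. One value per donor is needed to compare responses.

Fit a four-parameter logistic curve to each donor's series and report its EC50. With d as the reciprocal dilution, the model is

signal = Bottom + (Top − Bottom) / (1 + (d/EC50)^slope).

A larger EC50 means that the plasma tolerates more dilution before losing half its specific signal, which indicates a stronger response.

Midpoints become misleading in bead serology when samples top out at widely different heights, because EC50 ignores those differences. Such data call for the area under the curve or a signal at one dilution. Here, every donor reaches about 22,000 in raw units, so there is no height difference to lose. The curves differ by sliding sideways, which is exactly what EC50 measures.

Keep the early wells in the fit, since they define Top, but do not rank donors on those wells alone. Check that each midpoint lies inside the tested range, that the residuals show no strong pattern and that the control beads stay low. Use the pool's EC50 to watch for plate drift. The matching early readings need no repair.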